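How often do I mistake late for little? I've been reading about the oxidant burst of white blood cells, followed as emitted light. In several mammals it peaks within fifteen minutes, but in horses it takes nearly an hour. The reason is unknown. Borrow the shorter recording, and horses look feeble.

Then there are enzymes that rupture bacteria. Some mutants do little visible for an hour, possibly while wall damage builds up, and then clear the suspension. A run suited to the normal enzyme writes them off. Both readings close before the subject gets going.

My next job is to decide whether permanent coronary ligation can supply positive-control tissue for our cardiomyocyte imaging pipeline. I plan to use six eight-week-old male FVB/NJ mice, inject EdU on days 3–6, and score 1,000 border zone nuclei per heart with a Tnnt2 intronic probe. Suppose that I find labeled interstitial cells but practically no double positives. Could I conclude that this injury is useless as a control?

I'd be judging capacity from a brief period that suits the tissue's quickest cells, and a later starter would give the same blank as a nonstarter. My cardiomyocytes are the horses here. The interstitial label would prove that EdU arrived, but I could still discard a usable model.

The comparison has a limit. A cleared suspension stays clear, whereas this response has nearly vanished by a month, and EdU catches only what happens soon after dosing. I have to hit the right days, and no analogy can supply them.

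The evidence, though thin, puts the peak in these mice around days 12–15, at least ten times or so above first-week labeling. Even then only about 0.5% of border and 2% of infarct cardiomyocyte nuclei label. I'll inject 200 µg daily on days 12–15, harvest on day 17, and include about 1,300 infarct cardiomyocyte nuclei, which should give me roughly 25 positives.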